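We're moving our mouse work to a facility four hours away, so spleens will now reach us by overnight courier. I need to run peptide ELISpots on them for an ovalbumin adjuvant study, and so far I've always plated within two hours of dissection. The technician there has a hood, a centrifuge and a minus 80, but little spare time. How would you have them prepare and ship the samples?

I'd have them ship whole spleens cold. Each goes straight into a tube you've prefilled with RPMI, 10% serum and antibiotics, packed with refrigerated gel packs to stay at 2 to 8°C without freezing.

Process on arrival, within 24 hours of dissection, and plate 250,000 to 500,000 live cells per well with unstimulated and ConA controls. Expect some signal loss, so balance groups across shipments and avoid Friday dispatch.

First, halve a few immunized spleens and compare fresh plating with overnight storage. If responses suffer or viability falls below about 80%, have the technician mash them into medium before shipping. If deliveries prove unreliable, they can slowly freeze splenocytes in serum with 10% DMSO and ship on dry ice within days.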